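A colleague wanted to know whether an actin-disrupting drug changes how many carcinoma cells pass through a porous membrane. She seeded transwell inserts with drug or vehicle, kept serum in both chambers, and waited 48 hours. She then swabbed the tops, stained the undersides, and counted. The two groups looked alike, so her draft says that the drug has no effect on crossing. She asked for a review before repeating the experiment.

An underside count arises from two events: a cell passes through a pore, and it holds on until staining. Over two days with serum on both sides, cells can cross and then fall into the well. A drug that loosens anchoring can enlarge that population while the membranes look identical. Her draft can therefore claim only that similar numbers were retained.

In the repeat, she should count the lower wells too. After lifting the inserts gently, she should pellet the lower medium and count viable floating cells. She should then fix each floor with 70% ethanol, wash gently twice with PBS, and count about eight random fields at 100×.

Each surface's total is its mean count per field times its area divided by the field area. With U for the underside and D for floor plus floating cells, she should report U, D, and U + D, the estimate of crossing. Because division and death also change these totals, she should check viability and include a nonlethal, division-blocking dose of mitomycin C in a further run.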